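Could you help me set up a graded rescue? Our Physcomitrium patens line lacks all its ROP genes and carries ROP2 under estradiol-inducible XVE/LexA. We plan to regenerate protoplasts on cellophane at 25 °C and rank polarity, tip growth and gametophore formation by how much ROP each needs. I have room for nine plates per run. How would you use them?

You are ordering several thresholds along one dose axis, without knowing where they lie. Two thresholds can be ordered only if a tested dose falls between them. Otherwise both processes switch on together and seem to have equal needs.

Your thresholds may be both low and crowded. With inducible ROP2, the whole passage from null to nearly normal can fit below 1 nM estradiol, with a doubling separating developmental states. Why is unknown, and the evidence comes from one construct, but tenfold steps could easily erase your ranking.

Use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. The last plate is there because some lines need that much for maximal induction. If it adds expression or rescue, titrate between 1 nM and 1 µM.

Preculture on about 1 nM to obtain protoplasts, regenerate for two days, and transfer to the series. Score cell shape and tip growth at five days, then gametophores at four weeks on ammonium-free medium at the same doses. Rank each process by the dose at which it first appears, since RT-qPCR may not distinguish the lowest plates.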